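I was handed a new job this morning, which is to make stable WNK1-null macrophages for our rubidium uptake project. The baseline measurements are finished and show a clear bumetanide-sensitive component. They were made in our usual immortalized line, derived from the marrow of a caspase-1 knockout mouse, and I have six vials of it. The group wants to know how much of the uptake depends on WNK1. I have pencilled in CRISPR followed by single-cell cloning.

My first question is whether a null cell can last long enough to become a clone. That is doubtful in immortalized macrophages with a working NLRP3 inflammasome. Losing WNK1 worsens chloride and potassium loss, which favors NLRP3 activation and probably removes the nulls by pyroptosis. With such cells I would change parents, or use inducible Cre deletion and skip cloning.

Ours have no caspase-1, however, so that route to death is already closed. Rubidium uptake does not require the inflammasome either. The ordinary plan stands.

I will transduce with Cas9-GFP and exon 1 guides, sort the fluorescent cells and grow up about 36 single clones. One null in five is a rough planning figure, which would give me around seven, and I will replace it with my own rate once I have one. Each candidate gets sequenced and blotted, using a gradient gel and a cold overnight transfer because WNK1 is so big. Control clones will come from the same frozen stock. I can order the guides today.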